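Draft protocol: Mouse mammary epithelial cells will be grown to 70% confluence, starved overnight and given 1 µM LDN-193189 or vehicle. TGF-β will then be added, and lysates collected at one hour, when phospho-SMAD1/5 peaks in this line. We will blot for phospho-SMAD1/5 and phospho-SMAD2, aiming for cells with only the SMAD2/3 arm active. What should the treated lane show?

Comments: The usual worry is missing a transient signal, but you are sampling at its peak.

My concern is that one inhibitor is expected to deliver complete absence. Restrained proteins often go on contributing. Fibroblasts whose p53 is held down by viral large T still induce p53 targets after severe DNA damage, probably because enough escapes restraint. Your treated cells will likewise retain some signalling, and later responses could be wrongly assigned to SMAD2/3 alone.

Expect a weaker but visible phospho-SMAD1/5 band. This dose abolishes the BMP response but only part of the TGF-β response, possibly because inhibited ACVR1 still brings SMAD1/5 to TGFBR1. Please amend as follows.

1. Add wells combining 1 µM LDN-193189 with 0.125 or 0.25 µM SB-431542.
2. Include unstimulated cells to define the baseline.
3. Adopt the lowest dose that brings phospho-SMAD1/5 to that baseline while largely sparing phospho-SMAD2.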